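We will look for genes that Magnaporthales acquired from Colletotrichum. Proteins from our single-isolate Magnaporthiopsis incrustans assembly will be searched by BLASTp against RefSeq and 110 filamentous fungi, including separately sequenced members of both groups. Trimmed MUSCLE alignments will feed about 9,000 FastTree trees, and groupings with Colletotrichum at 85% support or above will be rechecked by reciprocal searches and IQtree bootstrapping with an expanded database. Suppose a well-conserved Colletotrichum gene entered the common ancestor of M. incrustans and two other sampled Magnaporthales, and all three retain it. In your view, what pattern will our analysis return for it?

A wrong answer could survive both reciprocal searches and bootstrapping if the sequences themselves were mislabelled. Colletotrichum DNA in the M. incrustans assembly would produce a strongly supported grouping, since neither check tests which organism supplied the DNA. Here, however, the gene also occurs in two separately sequenced Magnaporthales. Contamination would have to affect all three assemblies and mimic their divergence from a common ancestor. Contamination in the opposite direction would have to account for homologues across the sampled Colletotrichum genomes. Both are very unlikely, and stray DNA would usually give nearly identical copies, whereas an ancestral transfer allows substantial divergence.

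A true transfer could also be lost before rechecking. The closest relatives of the M. incrustans protein will be the other Magnaporthales copies, so a filter demanding Colletotrichum as its top hit or immediate sister would miss it. The stated screen looks for groupings with Colletotrichum, however, which accommodates this pattern when the enclosing clade is examined. Weak signal could also put that node below 85%, but a well-conserved protein of ordinary length should align reliably and contain enough variation to distinguish such distant donor and recipient lineages.

The likeliest result is therefore a clade of the three Magnaporthales copies, roughly following their species relationships, joined to Colletotrichum with support that passes the screen and holds up in IQtree. It will nest within Colletotrichum if the donor arose within the sampled diversity of that genus, or sit as its sister if the donor branched earlier. Reciprocal searches should return the other recipients and Colletotrichum as the closest matches. This pattern represents one ancestral transfer followed by vertical inheritance. Nesting would support the direction from Colletotrichum directly, while a sister placement would require the surrounding relatives of Colletotrichum to establish direction.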